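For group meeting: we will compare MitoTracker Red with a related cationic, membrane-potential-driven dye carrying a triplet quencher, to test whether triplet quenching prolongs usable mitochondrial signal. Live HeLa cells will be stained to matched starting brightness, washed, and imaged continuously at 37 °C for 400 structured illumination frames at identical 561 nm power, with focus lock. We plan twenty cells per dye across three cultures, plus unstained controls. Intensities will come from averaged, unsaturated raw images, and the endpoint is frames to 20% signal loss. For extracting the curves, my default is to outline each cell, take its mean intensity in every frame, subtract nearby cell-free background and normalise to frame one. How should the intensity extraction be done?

Let's start with where the dye goes. Membrane potential concentrates it in mitochondria, and then you illuminate it for 400 frames. Some molecules bleach, which your cell mean will register. But excitation also makes reactive oxygen, which can depolarise mitochondria and release dye that is still fluorescent. That dye enters the cytosol, inside your outline, and has to cross the plasma membrane before you count it as lost. So the mitochondria could fade into a haze while the cell mean barely moves.

Would that cancel between dyes? I wouldn't count on it. If your MitoTracker Red is CMXRos, its chloromethyl group anchors some of it to thiols, whereas the other dye may leave freely. The quencher may also change how soon depolarisation happens. Whole-cell curves could therefore hide a benefit or even reverse the ranking.

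What about the rest? Focus lock handles axial drift, unsaturated raw averages avoid clipping and reconstruction artefacts, and unstained cells reveal autofluorescence. None of those catches redistribution, though, and neither does cell-free background.

So we need mitochondrial signal above the neighbouring cytoplasm. A fixed mask would lose mitochondria as they move, while a fixed threshold would keep only the bright survivors and flatter the curve. The mask has to follow them as they dim.

I'd use your outlines just to identify cells, and segment mitochondria in each averaged raw frame with the same adaptive method for both dyes. Take the mean within that mask, subtract nearby mitochondria-free cytoplasm beyond the blur of the tubules, and normalise to frame one. Check the mask overlays through the 20% crossing to make sure fading mitochondria aren't being dropped. Then read each cell's endpoint from that curve and compare the dyes within each culture.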